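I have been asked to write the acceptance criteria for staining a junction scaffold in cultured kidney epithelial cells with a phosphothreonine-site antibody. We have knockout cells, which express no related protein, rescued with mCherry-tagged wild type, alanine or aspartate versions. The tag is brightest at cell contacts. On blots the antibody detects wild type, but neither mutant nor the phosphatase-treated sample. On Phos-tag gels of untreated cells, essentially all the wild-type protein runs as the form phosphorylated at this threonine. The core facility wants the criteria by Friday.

The usual key makes untreated wild type the positive and the site mutants the negatives. Its weakness is that it assumes the abundant protein is also the phosphorylated protein. When the phosphate is carried only briefly, say as a protein leaves a membrane, the bright pool can be blank and the modified pool may show up only after being trapped elsewhere. An aspartate mimic can then outstain wild type, provided the antibody binds it, because no phosphatase can remove its epitope.

Could that be happening here? The Phos-tag gel answers this. Essentially all the protein in untreated cells carries the phosphate, so the large junctional pool must carry it too. There is no unmodified majority to mislead me, and I have no reason to add a trafficking inhibitor. The blot also shows that this antibody ignores aspartate. I will use the ordinary key.

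1. I will grow wild-type, alanine, aspartate and knockout cells to the same confluence as those used for the gel, without treatment.
2. I will fix and stain them together, with phosphatase inhibitors in the buffers, and include a coverslip without primary antibody.
3. I will image everything at the same settings and confirm that all three tagged proteins are expressed, since a blank mutant means little if it is missing.
4. I will outline junctions using mCherry, or a junction marker for the knockout, then measure antibody intensity and colocalization with the tag.
5. I will repeat this in independent runs and place the cutoff between the wild-type and negative ranges.

A run passes if wild-type staining follows the tag and the mutants and knockout stay near background. It fails if wild type is blank or a negative shows the same junctional pattern. If wild-type junctions come out dark, I will check fixation, epitope access and the antibody, because I know the phosphate was there in the living cells.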